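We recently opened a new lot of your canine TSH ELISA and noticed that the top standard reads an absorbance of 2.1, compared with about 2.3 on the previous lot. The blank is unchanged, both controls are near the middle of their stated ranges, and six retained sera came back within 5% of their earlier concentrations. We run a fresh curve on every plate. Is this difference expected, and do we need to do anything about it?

Yes, a difference of that size is expected between lots, and you can carry on using the new one. A fall from 2.3 to 2.1 is about 9%, and absolute absorbance commonly shifts that much with small differences in conjugate activity, plate coating, room temperature or substrate timing.

Because you run a fresh curve on every plate, a change in overall signal affects standards and samples together and cancels out when concentrations are calculated. Your own checks show this is happening. The blank is unchanged, both controls are near their targets, and agreement within 5% on six retained sera is as good as you would expect from repeating them on the same lot.

There is no need to lengthen the incubation, apply a correction factor or alter your reference interval. Just record the lot number, control results and retained serum comparison as your lot acceptance, and note 2.1 as the typical top standard reading for this lot. It would only be worth contacting us if the controls began to drift or fail, or the signal kept falling over successive plates and approached any minimum stated in the kit insert.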